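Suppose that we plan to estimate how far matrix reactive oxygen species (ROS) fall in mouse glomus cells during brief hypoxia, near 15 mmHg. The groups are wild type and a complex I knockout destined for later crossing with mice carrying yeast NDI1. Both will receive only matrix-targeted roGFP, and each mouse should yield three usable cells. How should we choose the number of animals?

The calculation presumes a direction of change in cells with an altered respiratory chain. That is risky when a replacement enzyme is present, since it may generate a signal where the original did not. NDI1, which faces the matrix, converts the hypoxic fall there into a rise, probably by leaking electrons.

But this reversal requires NDI1 in the recorded cells, and the cross still lies ahead. Losing complex I alone leaves the fall in place, so both groups should respond in the expected direction.

Plan for a decrease as usual. In pilot recordings, subtract each cell's baseline F400/F484 ratio from its hypoxic ratio. Average these changes within each mouse, and use the variation between mice to calculate how many will give the desired precision for the fall.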